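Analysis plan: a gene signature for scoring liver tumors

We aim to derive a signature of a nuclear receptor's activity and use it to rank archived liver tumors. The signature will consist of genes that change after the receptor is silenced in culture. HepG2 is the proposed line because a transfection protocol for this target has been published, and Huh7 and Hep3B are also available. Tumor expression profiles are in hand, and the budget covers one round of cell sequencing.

We will first establish which line expresses the receptor, and no silencing will begin until one qualifies. Without a target, siRNAs can still alter other transcripts, producing a plausible signature that ranks tumors by something irrelevant.

For each line, we will extract untreated or vehicle samples from several unrelated RNA-seq studies, flagging questionable controls and identities. Abundance will be 1,000,000 × receptor value / protein-coding total, read by order of magnitude beside TBP. Zeros will count only where modest transcripts are well detected. Lines consistently below about one part per million will be set aside regardless of precedent, unless our own cultures show convincing expression.

Remaining stocks will undergo intron-spanning qPCR with positive, no-template and no-reverse-transcriptase controls. We will record 2^−(Ct receptor − Ct TBP), treating mid-thirties Cts or delays of at least five cycles as approximate warnings. Protein detection will use an antibody verified on positive and negative lysates.

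Tumor scoring will use only changes that accompany protein loss, recur with independent siRNAs and reverse with a resistant construct. If no line qualifies, we will seek others.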